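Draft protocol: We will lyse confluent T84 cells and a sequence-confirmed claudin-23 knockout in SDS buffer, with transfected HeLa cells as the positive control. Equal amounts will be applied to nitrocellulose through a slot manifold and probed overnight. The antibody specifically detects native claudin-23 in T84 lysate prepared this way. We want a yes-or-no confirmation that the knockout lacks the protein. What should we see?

Comments: An artificial positive is standing in for a native protein. Such a standard misleads when one of its properties becomes an entry requirement that real samples cannot meet. With claudin-23, that property is gel mobility. The transfected protein runs near 32 kDa, but the T84 protein runs near 130 kDa, probably as an SDS-stable oligomer, so looking only beside the control misses it.

Your manifold, however, separates nothing by size. Assemblies may well be present, but they land in the same slot as monomers, and the antibody recognises the native material. Expect signal from parental T84 and transfected HeLa cells, and background from the knockout. Proceed as drafted.

1. Load equal protein in duplicate slots.
2. Probe and expose all samples together.
3. Confirm that both positives appear, then score the knockout against background.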